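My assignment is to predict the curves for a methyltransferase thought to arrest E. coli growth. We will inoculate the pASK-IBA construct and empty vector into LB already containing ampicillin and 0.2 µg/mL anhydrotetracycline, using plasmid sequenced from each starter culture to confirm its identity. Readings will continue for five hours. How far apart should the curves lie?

Most people would fear that an inhibitory insert had mutated in the starters, but the sequencing covers that.

What catches my eye is that our sole standard of normal growth is itself dosed. A negative control with its own activity can use up the room in which a difference would show. PIR3.5, the nominally inactive analogue of a kinase inhibitor, actually outkills that inhibitor in some leukaemia lines, and no one knows why.

Here the doubtful standard is the empty vector. Anhydrotetracycline this early can slow cells carrying it, although cells without plasmid grow normally. That too is unexplained. The curves may therefore lie close together even if the methyltransferase is inhibitory.

I'll propose withholding inducer until OD600 0.5, then adding 0.2 µg/mL to half of each culture and solvent to the rest. The empty-vector halves should overlap, which I must verify in our strain. Real arrest should then appear as flattening of the induced construct curve alone.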